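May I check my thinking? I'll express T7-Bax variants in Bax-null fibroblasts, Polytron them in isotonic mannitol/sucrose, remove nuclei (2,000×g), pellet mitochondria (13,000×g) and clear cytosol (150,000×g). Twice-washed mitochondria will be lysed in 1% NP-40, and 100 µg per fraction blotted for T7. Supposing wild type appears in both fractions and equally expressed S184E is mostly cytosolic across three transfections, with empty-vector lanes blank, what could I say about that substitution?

If I picture this conclusion turning out wrong despite equal expression and blank vector lanes, I have to look at what happens between the living cell and the gel.

My first thought is detergent, because NP-40 changes Bax conformation and can promote its oligomerization. Here, though, it arrives after the fractions have been separated, and the readout is a tag on a denaturing blot. It cannot move protein between tubes. It could mislead only if a large mitochondrial pool of S184E were selectively insoluble and discarded, which is unlikely for a substitution that makes the anchor more polar.

Next I wonder about the washes. S184E might associate loosely with mitochondria in cells and come off during homogenization and washing, and no planned control would see that. But wild type survives the same handling, so even that would be a real difference in stable association. It limits my wording without reversing the result.

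Could the wild-type pellet signal be misleading? A 13,000×g pellet is crude and can contain other membranes and unbroken cells. After a 2,000×g clearing spin and two washes, though, I would not expect enough trapped cytosol to explain a substantial band, and it should affect both variants alike. Blotting for a mitochondrial and a cytosolic marker would document comparable fractions. Since 100 µg represents a larger share of the mitochondrial fraction than of the cytosol, I would compare ratios between variants without treating them as percentages of cellular Bax.

I would therefore say that S184E reduces stable association of Bax with the mitochondria-enriched fraction and leaves it predominantly cytosolic, without needing endogenous Bax. That fits a negative charge in the C-terminal helix hindering membrane insertion or retention. It is consistent with regulation by Ser184 phosphorylation, although it does not show that phosphorylation occurs or that apoptotic activity changes.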